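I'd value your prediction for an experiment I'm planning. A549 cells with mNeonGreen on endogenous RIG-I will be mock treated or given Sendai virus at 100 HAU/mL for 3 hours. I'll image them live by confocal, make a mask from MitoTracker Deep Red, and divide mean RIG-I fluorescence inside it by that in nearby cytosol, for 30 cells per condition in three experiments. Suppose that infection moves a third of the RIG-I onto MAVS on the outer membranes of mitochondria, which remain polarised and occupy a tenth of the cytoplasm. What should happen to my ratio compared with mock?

I'll start with the size of the signal. If a third of the RIG-I gathers in a tenth of the cytoplasm, its density there is about 3.3 times the original cytoplasmic average. The other two thirds, spread through the remaining nine tenths, give about 0.74. That makes an ideal ratio of roughly 4.5, or nearer 6 if soluble RIG-I also contributes fully within the mask. Mock should sit near 1, or slightly below because mitochondria exclude cytosol.

Now I imagine getting a flat result despite healthy cells and good masks. My first suspect would be optical blur. RIG-I sits on the outer membrane, while MitoTracker marks the interior, so some recruited signal could fall outside the mask and into my cytosol region. But mitochondria are only a few hundred nanometres across, so the rim and interior overlap heavily in a confocal image. Even if only half of the recruited signal stayed in the mask and the rest spread through the cytosol, I would get roughly 2 to 2.5. Erasing the difference would require almost complete smearing. Since the mitochondria stay polarised, the mask itself should hold up.

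My other suspect would be background, because endogenous RIG-I is dim this early and green autofluorescence would compress the ratio. Yet with uniform background as bright as the original RIG-I signal, a ratio of 4.5 would only fall to about 2.5. Background would have to swamp the tag to hide the shift. Mitochondrial autofluorescence could lift the baseline, but it would also be present in mock.

I therefore expect your ratio to rise clearly with infection, from around 1 to roughly 2 to 3 in real images, with about 4.5 to 6 as the ideal limit. A redistribution that large should be readily visible with your design.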